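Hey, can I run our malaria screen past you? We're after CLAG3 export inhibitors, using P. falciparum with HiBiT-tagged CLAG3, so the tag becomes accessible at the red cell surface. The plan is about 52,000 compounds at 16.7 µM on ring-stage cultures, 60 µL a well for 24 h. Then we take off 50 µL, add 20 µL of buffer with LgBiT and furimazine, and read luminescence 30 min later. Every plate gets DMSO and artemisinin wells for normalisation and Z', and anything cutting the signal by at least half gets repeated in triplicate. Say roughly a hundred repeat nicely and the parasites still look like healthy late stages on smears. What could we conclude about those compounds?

My first worry would be dead or stalled parasites, since those would also fail to display CLAG3. Healthy late stages on the smears argue well against that being the main explanation, although I could miss a modest delay.

Then I look at what is in the well during the reading. Removing 50 µL leaves 10 µL, and adding 20 µL dilutes it only threefold, so about 5.6 µM compound remains while LgBiT binds HiBiT and turns over furimazine. Could that explain a hundred hits? It would take only about 0.2% of the library halving the reaction at that concentration. As a rough expectation, that is well within the frequency of luciferase inhibitors in drug-like collections. Such compounds would repeat beautifully and leave the parasites healthy, so selecting for normal smears actually enriches for them. Neither DMSO nor artemisinin wells would reveal them, and I would expect selective export inhibitors to be rarer.

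I would conclude only that these compounds reduce luminescence without obvious toxicity, and my leading explanation for many, probably most, is interference with detection. I would add each at 5.6 µM to untreated, mature tagged cultures just before the reagents, and also test it against LgBiT with HiBiT peptide at a matched signal. An immediate drop identifies interference. Compounds that pass, require the long incubation and still suppress the signal after washing become export candidates, which I would confirm by showing unchanged total CLAG3 but less surface protein by protease accessibility.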